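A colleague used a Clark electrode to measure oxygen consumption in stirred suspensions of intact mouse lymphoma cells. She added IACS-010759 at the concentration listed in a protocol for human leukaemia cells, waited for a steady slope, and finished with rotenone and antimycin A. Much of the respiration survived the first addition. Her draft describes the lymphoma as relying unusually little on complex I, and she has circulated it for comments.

The surviving respiration may simply reflect underdosing, because a concentration sufficient in one model can fall far short in another. She should run a dose series in the chamber, adding oligomycin and an optimised amount of FCCP to expose spare capacity. After subtracting the rotenone/antimycin slope, she should take the lowest dose that leaves almost none of the vehicle's uncoupled rate. A high answer does not itself imply poor specificity. That is tested by treating matched complex I knockouts for 72 hours with pyruvate and uridine, where slowed growth reveals off-target action.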